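Anyone hunting a scarce mitochondrial mark would assume that isolating mitochondria must help. I've been reading that in flies lacking parkin, it hides most of the build-up of phosphorylated ubiquitin, a damage signal. The swollen, broken organelles carrying it probably go into discarded fractions, whereas whole-fly lysate shows it clearly. So an enrichment designed around the intact object can reject the altered version that one wants to study.

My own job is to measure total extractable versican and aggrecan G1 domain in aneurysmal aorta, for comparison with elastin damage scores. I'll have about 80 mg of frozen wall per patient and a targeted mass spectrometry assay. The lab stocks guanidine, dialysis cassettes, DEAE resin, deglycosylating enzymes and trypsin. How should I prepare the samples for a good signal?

Taking the high-salt DEAE peak would be my version of isolating mitochondria. It suits intact proteoglycans, whose glycosaminoglycan chains bind tightly. My broken organelles are the G1 fragments, such as versikine, that proteolysis has parted from those chains. Here their fate is established: they elute earlier. I would undercount G1 most where cleavage is greatest, and might miss a real association with damage.

Could the cleaner background make up for it? In aneurysmal aorta it doesn't. Proteoglycans are enriched only about threefold overall, and G1 peptides end up weaker than in the extract. Whole-protein figures obscure this because G3, at the other end, tends to gain.

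I'll therefore extract in guanidine, dialyse into 150 mM NaCl at pH 7.5, and deglycosylate and trypsinise without fractionating. If we later want chain-bearing forms, I'll test G3 and G1 separately in a 650–900 mM peak, but total G1 will come from the extract.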